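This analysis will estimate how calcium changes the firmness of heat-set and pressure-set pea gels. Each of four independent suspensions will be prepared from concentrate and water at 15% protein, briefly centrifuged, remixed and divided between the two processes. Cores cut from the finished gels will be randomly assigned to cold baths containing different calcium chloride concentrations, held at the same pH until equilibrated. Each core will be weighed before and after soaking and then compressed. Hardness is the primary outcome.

Hardness will be compared directly across calcium levels. That comparison can mislead when calcium or acid is added before setting, because the suspension may become a weak gel that retains air. Heat then merges the bubbles into voids while pressure shrinks them, so a difference in defects can pass for a calcium effect on the network.

Here, calcium first reaches the protein after the gels have set. Within each process, all cores come from the same parent gels, and random assignment spreads any existing voids across the baths. Calcium cannot have influenced how much air was trapped, so no extra degassing control or void survey is needed to estimate its effect.

We will average replicate cores within each suspension and treatment, then model hardness using calcium level, process and their interaction. Suspension and parent gel will be random effects. For each process, we will report differences from the calcium-free bath with 95% confidence intervals. Mass changes will be reported alongside them, since swelling or shrinkage alters protein concentration.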